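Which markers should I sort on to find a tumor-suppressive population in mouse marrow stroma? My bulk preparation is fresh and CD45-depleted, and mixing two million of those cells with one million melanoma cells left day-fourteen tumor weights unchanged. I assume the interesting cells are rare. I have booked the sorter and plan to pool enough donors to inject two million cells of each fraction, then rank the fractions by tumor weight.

Retest the unsorted preparation at 100,000 cells per million melanoma cells before you sort anything. Your bulk dose may be about twenty times too high. These cells can lose their effect as their number rises, with good suppression at a tenth of the tumor cell count, little at a matching count, and none at double. Ranking fractions at two million could therefore consume many donors and still miss the active population.

Set up around a dozen mice each with no stroma, 100,000 cells, one million, and two million, all with your usual tumor inoculum. Weigh on day fourteen and reproduce the best condition on a separate occasion. That check matters because the effect has not been consistent across laboratories.

Once you have a working dose, use it as the starting point for comparing fractions at equal cell numbers, alongside bulk stroma and tumor-only controls. Split on CD31 first, then divide the negative cells by CD105. Cells lacking both markers are the strongest candidates, while CD31-positive cells are unlikely to suppress.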